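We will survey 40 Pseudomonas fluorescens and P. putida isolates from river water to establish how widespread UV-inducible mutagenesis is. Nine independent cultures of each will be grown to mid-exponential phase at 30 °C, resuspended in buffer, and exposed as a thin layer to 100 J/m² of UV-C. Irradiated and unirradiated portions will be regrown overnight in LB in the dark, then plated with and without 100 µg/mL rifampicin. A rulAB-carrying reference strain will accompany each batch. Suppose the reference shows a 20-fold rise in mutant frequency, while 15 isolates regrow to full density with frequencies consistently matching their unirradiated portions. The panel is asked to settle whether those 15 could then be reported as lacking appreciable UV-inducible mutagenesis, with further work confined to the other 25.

The reference would show that the lamp, regrowth and selection work, but I need to know whether a flat result means the same thing in a river isolate. Photoreactivation could erase lesions, though dark regrowth largely deals with that. Overnight growth allows resistance to be expressed, and nine cultures protect me against spontaneous jackpots. Intrinsic rifampicin resistance would be obvious on the unirradiated plates.

The dose troubles me more. A single exposure of 100 J/m² suits a fairly tolerant organism, and rulAB itself confers UV tolerance, so my reference may be among the strains best able to withstand it. These species can be quite UV sensitive, and nothing in the protocol measures survival. Does regrowth to full density reassure me? It doesn't, because a few thousand survivors could fill an overnight culture.

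Suppose, for illustration, that I irradiate 10⁸ cells, one in 10⁴ survives, and UV induces resistance in one survivor per million. Each culture then has 10⁴ founders and an expected 0.01 induced mutants, or just 0.09 across all nine. Most likely I would capture none. Spontaneous mutants would accumulate during regrowth and bring the frequency back to roughly the control value, so a mutable isolate could look consistently negative. I might hope that such a bottleneck would betray itself through erratic frequencies, but it needn't if hardly any culture receives a mutant. I don't know that these 15 would be overkilled, only that the design cannot distinguish this from a true negative.

I am confident that they could not yet be reported as lacking inducible mutagenesis, and I would keep them in the study as unresolved. I would retest them across lower doses, say 5, 10, 20 and 50 J/m², with viable counts immediately after exposure. I would call an isolate negative only if it stays flat at doses giving moderate killing, with enough survivors carried forward to contain many induced mutants had there been an appreciable response.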